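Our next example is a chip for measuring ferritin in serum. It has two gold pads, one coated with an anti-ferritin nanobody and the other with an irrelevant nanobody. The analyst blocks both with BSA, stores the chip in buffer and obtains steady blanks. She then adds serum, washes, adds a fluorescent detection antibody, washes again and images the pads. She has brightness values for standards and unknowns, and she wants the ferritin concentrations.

Subtract the control pad's brightness from the sensing pad's, then read the concentration from standards treated identically. That ordinary calculation is right here.

You would hesitate if these pads were read by potential or used as transistor gates. Proteins can shift a blocked control's voltage even though they wash away, and subtraction then distorts the answer. Overnight lysozyme conditioning addresses that electrical effect. But our analyst measures light from retained label, so a leftover voltage shift does not enter her calculation. She can keep her preparation and proceed.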